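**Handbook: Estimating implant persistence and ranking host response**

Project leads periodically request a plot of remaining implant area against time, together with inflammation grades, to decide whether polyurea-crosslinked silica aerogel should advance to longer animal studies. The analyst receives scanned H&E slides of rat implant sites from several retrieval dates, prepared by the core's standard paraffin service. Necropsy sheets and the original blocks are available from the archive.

Both outputs depend on the implant having stayed on the slide. This aerogel comes through paraffin processing and microtomy, but readily washes off silane, poly-L-lysine and Superfrost slides early in staining. Simply tracing the scans can therefore make an intact implant appear resorbed. Attached cells may go too, lowering the inflammation grade.

1. **Compare scans with the necropsy sheets.** Check recorded implant presence, size and condition, and ask which slides the core used. An empty outline where a solid implant was retrieved points to preparation loss.
2. **Have affected blocks recut at 5 µm onto egg albumin-coated glass.** This is the decisive step, because albumin can hold the aerogel through H&E and coverslipping. Order spares, since uniform slices may take several attempts. Polymethylmethacrylate embedding with plastic slides also preserves the implant, but gives poorer optics.
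3. **Run one recut and an unimplanted aerogel section first.** Albumin's reliability is not well established, so examine both before dewaxing and once coverslipped. Material missing initially implicates cutting or transfer, and material missing only afterward implicates adhesion. Repeat this check for any new formulation, frozen preparation or immunostain.
4. **Brief the scorer.** State the coating and supply the unimplanted section. Stain uptake, knife striations, dark areas and uneven focus can occur without implantation and should not be assumed to show breakdown. Contact with tissue does not demonstrate pore ingrowth, which is below optical resolution.
5. **Measure retained implants and grade intact interfaces.** Where recutting is impossible, grade the surrounding tissue and enter "not assessable" for implant area and disrupted interface. Entering zero would turn a staining accident into degradation.
6. **Plot only assessable areas.** List the number of unassessable specimens at each date, so that the project lead can see how much evidence supports the decision.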